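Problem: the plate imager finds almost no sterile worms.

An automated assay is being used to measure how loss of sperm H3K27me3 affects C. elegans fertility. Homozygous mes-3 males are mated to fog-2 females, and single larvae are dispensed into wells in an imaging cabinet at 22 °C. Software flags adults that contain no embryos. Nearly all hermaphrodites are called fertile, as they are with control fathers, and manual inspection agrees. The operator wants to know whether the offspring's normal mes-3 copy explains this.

The first suspect is the cross that feeds the imager. This sterility is reported to appear only when mothers are mes-3 heterozygotes that are also homozygous for fem-2(ts). Plain fog-2 females meet neither condition. With the sensitized mothers, around seven in ten heterozygous offspring of unmarked sperm should be sterile despite their normal copy, so zygotic rescue is a poor first explanation. The cabinet also departs from the rearing temperature known to work.

To locate the fault, proceed in this order.

1. Obtain or build mes-3(bn35)/hT2-GFP; fem-2(b245ts), and propagate it at 15 °C to supply both sexes.
2. Place L4 hermaphrodites at 24 °C and let their daughters develop there. Keep GFP-positive, feminized daughters that give no progeny when unmated.
3. From plates held at 15 °C, collect GFP-negative sons of heterozygous mothers as test fathers and GFP-positive brothers as controls. The first homozygous generation is sufficient.
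4. Mate at 15 °C and leave the offspring there until adulthood. Bring the plates to the imager only for scoring, and run the existing design in parallel.
5. Record GFP status and sterility for each adult hermaphrodite. Across at least three independent runs, compare test and control fathers separately for homozygotes and heterozygotes.
6. Confirm high sterility from test fathers and low sterility from controls. If that contrast is missing, recheck genotypes, selfing, and incubator logs before interpreting anything.
7. Once it is present, replace fem-2 with fog-2 in one arm while retaining mes-3/+. In another arm, change only the rearing temperature to 22 °C. Give all mothers the same temperature history.

The last step matters because the maternal requirement is unexplained and was reported without supporting comparisons, and 15 °C may not be essential. For now, record that no effect was detected with fog-2 mothers and rearing at 22 °C, and add the mothers' growth temperature. A positive result in the sensitized cross would not establish a need in wild-type worms.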